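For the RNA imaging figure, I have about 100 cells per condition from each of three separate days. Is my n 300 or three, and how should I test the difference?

Your n is three, because cells from the same day share a culture and handling. Treating them as 300 independent observations can make the p value far too small.

Calculate one mean per condition per day (or a median for skewed data). If the conditions ran side by side, use a paired t-test on those three pairs, taking logs first if you expect a fold change. Otherwise, use Welch's t-test. For more conditions, use ANOVA with day as a block. Avoid the Wilcoxon test, which cannot reach significance with three pairs.

Plot the cells faintly, coloured by day, with the daily means on top, and report the effect size with its confidence interval. If you need more precision, extra days will help much more than extra cells.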